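In electron microscopy polyclonal epitope mapping (EMPEM) of vaccine responses, it is unsafe to treat the sites seen on the vaccine antigen as the full set that the vaccine boosted. After influenza H2 vaccination, human serum Fabs can appear at a new site on H1 hemagglutinin (HA), a subtype nearly all adults have encountered, while going undetected at that site on H2. The evidence for this is limited to one epitope in one donor.

Map pre- and post-vaccination sera separately on both the vaccine antigen and an antigen representing earlier exposure. As starting values, incubate 500 μg of papain-digested IgG (Fab/Fc) with 10 μg of each HA, in separate tubes, for 16–20 hours at room temperature. Purify the complexes by size exclusion, apply them to grids at about 20 μg/mL, and stain with 2% uranyl formate. Pick 100,000–400,000 particles, classify in 2D and 3D, and compare time points within each antigen. This doubles the number of complexes and can recover a missed site, though not in every donor and with no guarantee of a complete map.

One possible explanation is that recalled antibodies bind the vaccine antigen weakly. Multivalent antigens can activate low-affinity memory B cells through avidity, which monovalent Fabs lack, so the Fabs might fall off during purification. An antibody can bind the same site on H1 and H2 in nearly the same pose, yet bind H2 more slowly and release it faster. Alternatively, the serum Fabs may simply be near the detection limit, where particle sampling or competition decides whether they appear. The second antigen helps in either case, but a newly visible site does not by itself prove boosting.

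When a site appears only on the older antigen after vaccination, test the paired sera for a rise with a quantitative competition assay on that older antigen. If the older antigen adds nothing in your system, try a few more donors before dropping it.

Sites detected on the vaccine antigen remain valid, and a preference for the older strain does not always hide an antibody. The known miss involves negative-stain mapping on H2/1957 and H1/NC99 in an H2-naive adult. Donors previously exposed to the vaccine subtype, drifted strains within a subtype and other pathogens are untested, so treat a miss there as possible but not certain.

By default, map both time points on both antigens, and report sites absent from the vaccine antigen as undetected rather than unboosted.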